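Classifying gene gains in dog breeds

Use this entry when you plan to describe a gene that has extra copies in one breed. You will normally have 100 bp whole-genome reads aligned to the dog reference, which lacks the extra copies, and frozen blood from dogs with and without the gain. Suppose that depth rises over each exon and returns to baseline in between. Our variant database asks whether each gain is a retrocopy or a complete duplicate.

1. Leave the class blank for now. Copies that retain their introns can show exon-only excess in short reads. How often this happens in dogs is unknown, so check before classifying.
2. Obtain long reads from the same dogs, since individuals might carry different mixtures of copies. Include dogs without the gain, which can hold duplicates of their own.
3. Align with NGM-LR or BLASR, divide depth by each dog's genome-wide mean, and compare the groups across introns and exons. This can expose intron excess that short reads missed.
4. Align the long reads separately with the splice-aware aligner GMAP, and look for exons joined directly. Genomic aligners at standard settings can miss a real retrocopy. Keep the step 3 alignment, because you should expect GMAP to leave most ordinary genomic reads unmapped.
5. Enter "intron-containing copies" for excess across introns and exons, "retrocopy" for excess confined to directly joined exons, and "mixture" for intron excess together with direct joins. If long reads are unavailable or inconclusive, enter "exons amplified".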